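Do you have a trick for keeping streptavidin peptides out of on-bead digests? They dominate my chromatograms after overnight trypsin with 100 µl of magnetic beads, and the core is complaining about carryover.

The most effective trick is to chemically protect the streptavidin before the pulldown. Reductive dimethylation of its lysines blocks LysC cleavage while preserving biotin binding, and additionally modifying arginines with cyclohexanedione gives trypsin resistance. The published protocol is from Rafiee and colleagues (2020). It uses formaldehyde and cyanoborohydride, so work in a hood, and check capture against untreated beads.

Before doing any chemistry, though, I'd use fewer beads and shorten their exposure to protease:

- Titrate 10, 25, 50 and 100 µl of slurry against your usual lysate input. Blot the flow-through with streptavidin-HRP and take the smallest amount that depletes the signal. If you label with biotin, wash or desalt away the excess first, since it uses up capacity.
- Release proteins with about 0.2 to 0.5 µg LysC or trypsin in 50 mM ammonium bicarbonate for 30 to 60 minutes at room temperature. Folded streptavidin digests relatively slowly, so most stays behind.
- Move the supernatant to a fresh tube, pool it with one bead rinse, and only then reduce, alkylate and digest overnight with fresh trypsin. Avoid heating the beads, which releases streptavidin subunits.
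- Put that supernatant on the magnet a second time before the overnight step, because stray beads keep contributing peptides.

Compare old and new protocols on one split lysate, looking at both streptavidin intensity and recovery of known targets. If streptavidin still dominates, move to protected beads, which are also sold ready-made. If you label by click chemistry, a cleavable biotin linker is a good alternative because you can elute and leave the beads behind.

For digests you already have, ask the core to inject less and run them at the end of the queue with washes between samples. An exclusion list saves sequencing time but won't help carryover.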